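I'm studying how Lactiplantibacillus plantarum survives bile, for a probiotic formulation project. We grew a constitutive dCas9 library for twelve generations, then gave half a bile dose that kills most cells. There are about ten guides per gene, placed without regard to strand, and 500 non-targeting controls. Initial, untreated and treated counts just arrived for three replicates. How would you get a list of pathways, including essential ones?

Start by splitting the guides according to the strand they pair with. After twelve generations, strong coding-strand guides against ribosomal genes will mostly be gone. The template-strand guides repress mildly, and for such dosage-sensitive genes they provide living partial loss-of-function mutants. Dropping them would hide that pathway.

1. Using frequencies, calculate log2(untreated/initial) for baseline fitness and log2(treated/untreated) for bile response.
2. Set a count cutoff where replicates stop agreeing. Use coding-strand guides for genes with at least two passing in untreated samples.
3. For essential genes that lost those guides, use template-strand guides alone and label the scores accordingly.
4. Calculate Z = (gene mean − control mean)/control standard deviation, with only non-targeting guides as controls. Add Mann-Whitney tests with multiple-testing correction.
5. Display template-strand responses by pathway, since the inactive majority can bury a shift.

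Look for ribosomal guides rising as a group, with a modest baseline cost. A flat gene settles nothing. Direct support comes from antibiotics in one species, and slow growth alone can resemble protection, so verify bile survival with colony counts of mild inducible knockdowns.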